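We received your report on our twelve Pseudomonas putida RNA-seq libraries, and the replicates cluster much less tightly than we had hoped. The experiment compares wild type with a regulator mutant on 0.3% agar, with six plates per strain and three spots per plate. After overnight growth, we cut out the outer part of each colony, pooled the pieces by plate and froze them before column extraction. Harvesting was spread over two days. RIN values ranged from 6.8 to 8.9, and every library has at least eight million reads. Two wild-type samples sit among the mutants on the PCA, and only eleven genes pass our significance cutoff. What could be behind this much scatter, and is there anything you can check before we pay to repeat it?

My first suspects are a harvest-day effect and, for those two wild types, mislabelling or mixed samples. Both can be checked with the existing data, so hold off on repeating it.

The quickest test is to inspect reads at the regulator locus in all twelve libraries. The mutation should reveal each sample's genotype, and both alleles together would suggest mixing. Relabel only on that evidence, never on PCA position alone.

Next, the PCA should be compared with harvest day, extraction batch, RIN and the number of reads assigned to coding genes. Eight million is usually adequate, unless much of it is rRNA. If both strains were harvested on both days, adding day to the model may recover many genes. If each strain had its own day, the effects cannot be separated. Please send us the harvest and extraction records, including time to freezing.

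Otherwise, sampling is the likely cause, since expression changes sharply across a swim colony and within minutes of cutting. The regulator may also simply have few targets under these conditions.

If you do repeat it, use one spot per plate so that neighbours cannot interact, cut a fixed-width band at the front, and put it immediately into RNA stabiliser or liquid nitrogen. Balance the strains across every harvest and extraction batch.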